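# Let washed worms disperse before a chemotaxis assay

Bench experience shows that washing makes a touch-insensitive C. elegans mutant clump on the assay plate for about 15 minutes. The usual population assay presents odorant immediately, so it starts while these worms are still clumped. Your best bet is to let every strain disperse before adding odorant. This schedule is workable, though not shown to be better than starting immediately.

Clumping could lower the mutant's score if the odor gradient fades while the worms are held up. It could also merely delay their arrival and leave the final score unchanged.

Use one schedule for all strains, at 18–22°C.

1. Place washed worms at the center of an unseeded 9 cm plate without odorant or azide, and remove excess liquid.
2. Wait 15 minutes and confirm that the clumps have dispersed. If they persist, first try a longer wait for all strains.
3. Add 1 µL of odorant diluted in ethanol on one side and 1 µL of ethanol alone on the other.
4. After another 5 minutes, add sodium azide to both spots, conventionally 1 µL of 1 M.
5. Leave all plates for the same period of more than 2 hours, then count paralyzed worms in one stereomicroscope field centered on each spot.
6. Calculate the chemotaxis index as (odor − control) / (odor + control).

Record the fraction trapped, because an index based on few worms is unreliable. Include solvent-only plates to reveal any side bias.

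Hand-picking is another workable method and avoids washing. Pick 20 worms onto an empty plate to shed food, then transfer them to an unseeded 6 cm assay plate with the odorant, ethanol control and azide already applied. Expect very noisy scores from so few worms.

The clumping is known for mec-4(u253) at 18–22°C, and the schedule is workable with volatile attractants diluted 1:10,000. Why the worms clump is unknown, and touch loss, crowding and strain background are all possible. Watch other mutants after washing before assuming that they disperse promptly. Immediate odorant remains appropriate when none of your strains clump.

You need a check only if you intend to claim that clumping biases scores, or to reinterpret earlier results. Split each strain's washed batch between immediate and delayed odorant, time azide and scoring identically from odor addition, and compare the strain difference, variability and fraction trapped.

By default, give every washed strain the same 15 minutes to disperse, and then add the odorant.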